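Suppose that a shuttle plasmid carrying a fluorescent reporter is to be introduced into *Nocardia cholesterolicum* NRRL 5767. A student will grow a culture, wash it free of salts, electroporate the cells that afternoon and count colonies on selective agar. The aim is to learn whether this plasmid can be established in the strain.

A nearly empty plate from ice-washed cells could wrongly condemn the plasmid. Fresh cells of this strain yield very few transformants after cold washes and many more after room-temperature ones, although without a side-by-side comparison, other preparation differences may share the credit. Wash three times in deionized water and once in 10% glycerol, all at room temperature. Resuspend in 10% glycerol, put the cells on ice and pulse immediately. Even several micrograms of DNA should give only tens of colonies, so count that as success once PCR confirms the plasmid.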